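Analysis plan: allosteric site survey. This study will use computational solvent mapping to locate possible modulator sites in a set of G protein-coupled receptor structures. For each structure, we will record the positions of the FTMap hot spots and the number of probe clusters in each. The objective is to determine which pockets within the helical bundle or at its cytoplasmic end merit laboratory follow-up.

Selection principle. Pockets will be judged by their rank within each structure. Requiring 16 clusters, as is customary for soluble proteins, would exclude a sizeable minority of authentic GPCR allosteric sites. Counts below that level occur inside the bundles of mGlu5, mGlu1, CRF1 and M2, and at the intracellular sites of CCR9 and modulator-free β2.

Procedure.

1. Each seven-helix domain will be analyzed, without ligands, in FTMap and FTSite.
2. A pocket will qualify by containing an FTMap hot spot numbered 0 to 2 or by coinciding with a top-three FTSite site.
3. In all pockets, counts will be summed for hot spots whose centers are separated by less than 5 Å. Pockets rising into the top three on reranking will be added. These will be marked as exploratory, since the benefit of summing has been seen only at some already known sites.
4. Pockets reaching 16 will also remain eligible.
5. Orthosteric and lipid sites will be excluded regardless of position.

Controls. Where the receptor or a close relative has been solved with a potent modulator, we will remove that ligand and map the structure in parallel with a druggable soluble protein. Failure of the soluble protein to reach 16 will trigger a setup review. Failure of the modulator pocket alone will show that the cutoff is unsafe, without establishing a cause. Rank will govern selection even if both pass, because a pocket can pass in one structure and fail in another. A further method will be added if neither program puts the known pocket in its top three.

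Interpretation. Ranking recovers sites in classes A, B, C and F, chiefly in modulator-bound crystal structures, so other structure types will be reported separately. Both programs can overlook lipid-facing sites and the deep mGlu5 pocket, and absence from the shortlist will not be reported as absence of a site. False-positive rates for rank and cutoff have not been compared. All retained candidates will therefore proceed to experimental testing.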